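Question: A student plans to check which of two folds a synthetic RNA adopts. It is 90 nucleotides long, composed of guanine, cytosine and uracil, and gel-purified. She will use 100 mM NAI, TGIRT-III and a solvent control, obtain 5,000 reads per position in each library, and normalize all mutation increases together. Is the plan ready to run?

Model answer: Sampling noise is the familiar worry, but 5,000 reads comfortably exceeds the working minimum of 1,000. Joint normalization also needs thought, because it holds chemically different sites to one yardstick. A class that responds feebly then looks protected even when it is exposed. With this reagent and enzyme, adenine can show the smallest mutation increase, despite its strength in other SHAPE protocols, so open adenines may be modelled as paired.

For that mistake to arise, there must be adenines among the positions scored. This RNA has none, so neither its profile nor its normalization factor can be affected.

The plan is ready. She should subtract the control rates, normalize together as intended, and compare the profile with the two candidate folds.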